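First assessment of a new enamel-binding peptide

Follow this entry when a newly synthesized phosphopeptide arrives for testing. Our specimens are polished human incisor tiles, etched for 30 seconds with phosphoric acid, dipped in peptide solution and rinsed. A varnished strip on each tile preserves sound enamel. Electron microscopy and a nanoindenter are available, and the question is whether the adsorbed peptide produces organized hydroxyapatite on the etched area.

1. Choose artificial saliva and note its formulation. Rich calcium phosphate buffers can bury even effective coatings in disordered mineral despite trace fluoride, probably through spontaneous precipitation. Never reject a peptide on that result alone.

2. Monitor tile-free medium for one day at 37 °C. Sediment or rising extinction at 405 nm suggests that it precipitates unaided, so reduce calcium, phosphate or pH and recheck.

3. Pilot uncoated and unmodified-peptide tiles. They should mineralize very little, which makes guided growth visible.

4. Exchange the medium daily and withdraw tiles near days three and six, because ordered layers build slowly.

5. Section the tiles and look for aligned crystals that continue from the enamel. Hydroxyapatite diffraction peaks alone do not establish order.

6. Indent the tiles and compute (treated − etched)/(sound − etched) to find the fraction of lost hardness restored.

7. Reconsider the medium if all tiles bear disordered deposits. Allow extra days if only coated tiles have a thin ordered layer. These settings have limited in vitro support, so adjust them against your controls.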